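A protein found at the top of a gradient seems not to belong to the ribosomes below it. Yet EDTA, added to split ribosomes, also loosens their RNA and frees true components such as RPS10. The subunits must be located by their RNA instead.

Dim CD11b staining on macrophages invites a similar error. Long, warm Accutase digestion detaches the cells but also lowers this surface marker, probably by cutting it. In both cases, preparation creates an absence that looks natural.

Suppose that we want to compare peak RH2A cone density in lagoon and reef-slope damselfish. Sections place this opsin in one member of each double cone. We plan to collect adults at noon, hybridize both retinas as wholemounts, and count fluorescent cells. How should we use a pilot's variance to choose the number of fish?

That variance would be measured after a harsh treatment of an exposed cell layer. Such treatments can take delicate material while sparing the bulk. Here the photoreceptors may be vulnerable, like the ribosomal protein or surface marker, and uneven loss would lower peaks, move them and add scatter. We would be budgeting fish to overcome damage, while keeping its bias.

Wholemount hybridization can underestimate cone density, probably by removing cells, so take the pilot's variance from unhybridized retinas. Mark the orientation of both eyes. Hybridize one to confirm, across intact patches, that each double cone has one positive member. Fix the other and count double-cone pairs by shape at about 200 systematic random sites, aiming for a coefficient of error below 0.1. Pair density then equals RH2A cell density. Calculate sample size from the variation in these peaks, using one value per fish.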